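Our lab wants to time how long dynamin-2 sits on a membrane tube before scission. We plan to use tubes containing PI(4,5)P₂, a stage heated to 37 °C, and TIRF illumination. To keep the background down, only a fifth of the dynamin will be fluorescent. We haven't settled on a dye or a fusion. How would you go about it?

With four fifths of the protein unmodified, your reaction may run whether or not the visible fifth is functional. A competent majority can disguise a defective minority, and the minority is all that the camera sees.

If your probe joins scaffolds poorly, they will become detectable late, and the wait before scission will look too short. Seeing tubes break would give you no warning.

I can't say that this happens with dynamin-2, but the related protein Drp1 gives grounds to check. There, Alexa 488 maleimide can remove nearly all lipid-stimulated GTPase activity. BODIPY-FL iodoacetamide can retain it, with possible aggregation, and GFP does some harm at either end. A C-terminal mEGFP fusion mixed equally with unlabeled Drp1 is one workable choice. Even for Drp1, labs disagree, so don't carry over a ranking.

Make two or three candidates, check for aggregation, and examine each before diluting it with native dynamin. Measure GTP hydrolysis with and without your PI(4,5)P₂ liposomes, comparing both the absolute rates and their ratio with wild type. Discard any with a ratio near one. Incubate the rest individually with tubes for ten minutes, wash, and confirm binding. Only then prepare your mixture, and compare its cutting with unlabeled dynamin's at matched radii.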